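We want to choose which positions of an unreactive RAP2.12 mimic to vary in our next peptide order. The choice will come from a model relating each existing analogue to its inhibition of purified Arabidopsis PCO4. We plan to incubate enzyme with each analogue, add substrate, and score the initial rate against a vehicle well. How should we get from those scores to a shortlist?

Each score is R = v(held with mimic)/v(held alone). For PCO4, preincubated mimics push R severalfold above one, so the model would learn apparent activation.

Inserting the fresh, mimic-free rate gives R = [v(held with mimic)/v(fresh)] × [v(fresh)/v(held alone)]. Activation raises the first factor, and activity loss raises the second. Therefore, assay freshly diluted enzyme, with and without mimic.

Simultaneous addition gives little or no enhancement, so compare both orders on several analogues, each against its own vehicle. Fix any holding loss. If enhancement persists, try ranking by simultaneous addition, keeping preincubated scores separately for slow binders.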